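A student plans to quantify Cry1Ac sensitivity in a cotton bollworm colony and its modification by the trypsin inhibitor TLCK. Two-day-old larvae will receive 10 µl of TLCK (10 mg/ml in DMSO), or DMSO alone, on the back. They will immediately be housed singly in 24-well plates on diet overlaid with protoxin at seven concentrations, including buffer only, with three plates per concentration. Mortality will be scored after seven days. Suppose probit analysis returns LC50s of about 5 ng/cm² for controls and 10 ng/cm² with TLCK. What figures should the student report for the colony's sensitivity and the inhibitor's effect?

The dose volume is the difficulty. A two-day-old bollworm weighs roughly a milligram or less, while 10 µl of DMSO weighs 11 mg. That is at least ten times its body mass, so the larva is effectively immersed in a penetrating, dehydrating solvent that barely evaporates. Absorbing even a few percent would be a massive dose, and immediate transfer carries the remainder onto the diet. I would expect heavy mortality without toxin, and impaired feeding in survivors.

The DMSO control doesn't rescue this. Correcting for background deaths cannot undo altered toxin intake or susceptibility, so both curves would describe solvent-injured larvae. The 100 µg of TLCK is also roughly a tenth of body mass or more, and could suppress feeding, raising the LC50 without blocking protoxin activation.

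The student should therefore not report 5 ng/cm² as the colony's sensitivity, or the twofold shift as protection by trypsin inhibition. At most, these are apparent values under this treatment, and the buffer-only plates will probably fail a 10–20% control mortality limit. Measure the colony's LC50 in larvae given no DMSO, then deliver a tolerated TLCK dose in the diet, where it reaches gut proteases, with vehicle and inhibitor-only controls for survival and growth.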